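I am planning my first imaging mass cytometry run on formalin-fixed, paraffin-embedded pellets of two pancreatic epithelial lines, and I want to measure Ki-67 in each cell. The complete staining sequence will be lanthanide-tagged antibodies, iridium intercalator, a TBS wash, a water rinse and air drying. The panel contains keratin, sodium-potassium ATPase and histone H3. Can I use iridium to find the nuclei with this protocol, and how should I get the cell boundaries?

Yes, use iridium for the nuclei and keep your protocol. There is a known counterstaining problem in paraffin pellet sections, in which iridium followed by TBS and 10 µM silver nitrate gives flakes containing both metals. Your sequence contains no silver, so those flakes cannot form, whether they owe their origin to the intercalator or to chloride in the wash. They give you no reason to replace TBS or spend sections on extra counterstain controls.

Stain and acquire as planned, and look over the channels as you would in any run. For boundaries, take keratin and sodium-potassium ATPase, along with any other cytoplasmic or membrane marker that stains well. Rescale each so that its 0.5th percentile is 0 and its 99.5th percentile is 1, then average them. Supply that image and iridium to your segmentation program, and view the masks over the images to confirm that they follow the cells in both lines.

Then measure Ki-67 within each nucleus and go ahead with your comparison.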